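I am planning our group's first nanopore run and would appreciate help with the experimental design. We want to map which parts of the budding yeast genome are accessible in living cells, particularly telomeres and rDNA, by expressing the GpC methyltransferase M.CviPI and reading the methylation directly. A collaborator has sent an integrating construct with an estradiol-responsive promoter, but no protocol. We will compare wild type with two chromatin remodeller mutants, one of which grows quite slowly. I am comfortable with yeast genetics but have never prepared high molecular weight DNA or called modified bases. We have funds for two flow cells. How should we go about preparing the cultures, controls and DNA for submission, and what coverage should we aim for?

I would use a short induction, barcode native DNA and aim for 30 to 50-fold coverage per sample, or 100-fold for individual telomeres. Choose PromethION R10.4.1 cells if possible, since a MinION gives only around 10 Gb.

- Pilot first, after checking that the estradiol-responsive activator is included. Try 10 and 100 nM estradiol for 30, 60 and 120 minutes. Assay by HaeIII digestion and qPCR, choosing conditions where an open promoter is well methylated but nucleosomal sites are not.
- Grow three replicates per strain to OD600 0.5 and induce for equal times. Include uninduced cultures, because the slow mutant will accumulate more leaky methylation.
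- Add no-enzyme DNA and DNA fully methylated in vitro to calibrate calling.
- Harvest 50 to 100 mL cold and freeze immediately. Spheroplast briefly with Zymolyase, lyse promptly to stop methylation, and purify on a gravity-flow genomic column. Use wide-bore tips and never vortex.
- Submit about 3 µg by Qubit, mostly above 30 kb, for PCR-free ligation barcoding.

Request raw POD5 files and Dorado all-context 5mC calling, since CpG-only models are unsuitable, then extract GpC sites with modkit. Normalise to each sample's overall methylation, anchor telomeric reads in unique sequence, and analyse rDNA read by read because active and inactive repeats differ.

Run the controls and one replicate per strain first, keeping the second cell for the rest.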